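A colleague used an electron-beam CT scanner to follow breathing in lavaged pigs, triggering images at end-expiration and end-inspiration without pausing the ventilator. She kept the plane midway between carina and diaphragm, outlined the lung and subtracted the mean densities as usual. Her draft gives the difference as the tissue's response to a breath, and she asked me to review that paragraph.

Her fall is probably too small. In this region, pig lung becomes about 3 HU denser per millimetre towards the hila. Each inspiration pushes denser tissue into a stationary plane, whichever scanner records it, concealing perhaps 5–15 HU. I suggested writing, "The fall was measured in a fixed plane and is probably conservative." That allowance lacks direct validation and other labs' results vary, so she should check the gradient by imaging three adjacent slices simultaneously during ventilation and regressing inspiratory density on position.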